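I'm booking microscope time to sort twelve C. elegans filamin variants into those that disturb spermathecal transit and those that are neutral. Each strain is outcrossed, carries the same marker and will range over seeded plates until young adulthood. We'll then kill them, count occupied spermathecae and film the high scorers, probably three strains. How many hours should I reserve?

Your booking depends on a filter that sees whether a task got done, without seeing how. Such filters pass defective individuals who manage by other means. A clumsy mouse, for example, can match a healthy one's time on a balance beam by shuffling along on its belly.

In your strains, locomotion may help a feeble spermatheca discharge its embryo, so some of the nine could be mislabelled neutral. That mechanism is conjectural and the evidence narrow, but normal occupancy can coexist with failure of most transits in immobilized worms.

Budget for filming all twelve, and let the counts set the order. Five animals per variant at up to 30 minutes each comes to 30 hours, before mounting, waiting for ovulation and wild-type controls. Use 5% agarose with 0.05 µm polystyrene beads. Five movies miss a 60% failure rate about 1% of the time, but a 30% rate 17% of the time, so double the booking if milder defects matter. Call no variant neutral until it has been filmed.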